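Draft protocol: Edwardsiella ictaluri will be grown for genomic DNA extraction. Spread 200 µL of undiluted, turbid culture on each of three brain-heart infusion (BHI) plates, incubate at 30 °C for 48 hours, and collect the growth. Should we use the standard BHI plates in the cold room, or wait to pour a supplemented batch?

Comments: This resembles plating for a count, where the agar matters because widely separated cells must withstand it unaided. On plain BHI, diluted E. ictaluri can yield patches instead of colonies, probably because only crowded cells clear the peroxide. That is why counting plates, including the references for selective agars, get bovine liver catalase at 100 U/mL.

That failure requires isolated cells, however, and an undiluted inoculum is crowded from edge to edge. The standard plates will do.

1. Warm three plates and let their surfaces dry.
2. Spread the culture evenly and incubate as drafted.
3. Scrape the lawns into extraction buffer.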